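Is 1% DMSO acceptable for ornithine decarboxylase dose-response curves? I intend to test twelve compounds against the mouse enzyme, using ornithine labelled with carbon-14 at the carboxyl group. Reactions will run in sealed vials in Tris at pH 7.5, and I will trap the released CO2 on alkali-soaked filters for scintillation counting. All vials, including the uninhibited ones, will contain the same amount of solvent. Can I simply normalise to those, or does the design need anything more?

Yes, you can normalise in the usual way.

The case in which matched solvent is not enough is a fluorescence assay where product displaces a dye from a cucurbituril. With cucurbit[6]uril and DSMI, even 0.5% DMSO dims the reporter enough to remove most of the window, and people have to use aqueous stocks or dilute the reaction before detection. You are counting trapped radioactive CO2. There is no host or dye in your vials, so that interference cannot occur.

The ordinary solvent checks still apply. Compare enzyme with and without 1% DMSO to see whether the protein tolerates it, hold the solvent constant across each dilution series, and include enzyme-free blanks. Choose an incubation time over which CO2 release is linear.

For each vial, calculate percent activity as 100 × (sample counts − blank counts) / (vehicle counts − blank counts), and fit this against log concentration. Provided the enzyme remains comfortably active in the vehicle, run your twelve curves as designed, with no added dilution step.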